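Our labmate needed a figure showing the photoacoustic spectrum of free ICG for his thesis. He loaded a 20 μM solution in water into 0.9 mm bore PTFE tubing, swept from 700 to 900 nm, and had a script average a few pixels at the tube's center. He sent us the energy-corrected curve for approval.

We cannot yet label this free ICG. The dye coats PTFE and appears to aggregate, bringing its bands closer in height and shifting the peak perhaps 20 nm redward. That size is uncertain, and even central pixels can contain blurred wall signal.

Repeat the scan alongside matching tubes of copper and nickel sulfate, and view the cross-sections. Only the dye forming a ring indicates adsorption. Average whole tubes, subtract background, and multiply by copper's cuvette absorbance over its photoacoustic signal. If nickel reproduces its cuvette spectrum but ICG doesn't, test another tube material.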